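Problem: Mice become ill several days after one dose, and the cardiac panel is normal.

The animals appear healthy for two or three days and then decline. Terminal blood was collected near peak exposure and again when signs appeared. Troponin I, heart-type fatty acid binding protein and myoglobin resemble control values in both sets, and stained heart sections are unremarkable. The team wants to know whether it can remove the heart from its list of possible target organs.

Possible cause: The two collections may have fallen on either side of the marker rise. Injury can take hours to begin, release proteins for a day or more while the mice seem fine, and stop releasing them before illness shows. The blood then returns to normal although the heart is still damaged. Light microscopy can miss this damage, so the heart must stay on the list.

Remedy: Repeat the experiment with collections during the period of apparent health.

1. Establish the length of that period from cage observations.
2. Collect at about 24 and 48 hours, with a further group at 6–8 hours if possible. This is the change that matters most. Advance the 24-hour group if it would fall close to the first signs.
3. Bleed vehicle controls at the same hours by the same technique, preferably sparing the heart from puncture, which can itself release markers.
4. See whether the three markers move together. Let troponin lead the interpretation, since skeletal muscle also releases the other two.
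5. Reserve heart tissue in glutaraldehyde for electron microscopy, and do the same for mice later euthanized because of illness. Do not dismiss raised troponin because routine sections or echocardiography show nothing.
6. Treat a bleed during illness as an optional extra. Levels can remain high in mice that decline quickly, but a normal reading does not clear the heart.

Verification: Experience varies between laboratories, with troponin back to baseline after 36 hours in some hands and plainly elevated at 48 in others. The suggested hours also derive from sparse data on one injected protein. If numbers and humane endpoints permit, test them with groups at roughly 2, 6, 12, 24, 36, 48 and 72 hours. Adopt the first clearly elevated time and a later one that remains elevated.

Exceptions: Use one to three hours when the mechanism or immediate signs point to rapid injury, and later times for cumulative toxicity. If the repeat is also negative, limit that conclusion to the times tested.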